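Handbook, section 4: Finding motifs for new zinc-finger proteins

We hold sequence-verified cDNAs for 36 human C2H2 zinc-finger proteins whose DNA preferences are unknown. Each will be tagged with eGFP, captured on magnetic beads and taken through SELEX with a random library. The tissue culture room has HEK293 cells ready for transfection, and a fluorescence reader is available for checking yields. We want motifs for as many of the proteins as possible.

A quick run with HEK293 lysate would make many real DNA binders look inactive. Expect motifs from roughly one protein in six, against about half with wheat germ extract and one in ten with E. coli-based translation.

1. Clone into an SP6 wheat germ vector with N-terminal eGFP, because protein source appears to matter most. Add array-only versions of large proteins for a second chance.
2. Express by high-yield coupled transcription-translation, budgeting 5 µL per selection per cycle.
3. Capture on BSA-blocked anti-GFP protein G beads for one hour, then wash to remove extract and template DNA.
4. Bind the library for one hour at pH 7 with about 140 mM KCl and added zinc, which the fingers need. Wash extensively, amplify and repeat.
5. Score preparations by motif enrichment, confirmed by another assay or a replicate. Fluorescence and blots only reveal failed expression.
6. Retry failures in lysate, since some may need mammalian partners or modifications.

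These odds are approximate and partly reflect constructs and protocols. To check them, run matched constructs, including known binders, in one batch.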